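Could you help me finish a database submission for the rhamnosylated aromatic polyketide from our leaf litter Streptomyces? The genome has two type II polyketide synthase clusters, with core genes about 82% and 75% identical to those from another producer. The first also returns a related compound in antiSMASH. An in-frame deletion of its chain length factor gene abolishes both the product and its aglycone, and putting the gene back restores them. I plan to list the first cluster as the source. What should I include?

Go ahead with the first cluster. Scores like yours can mislead when they are the only evidence, because conserved core genes chiefly reflect ancestry. In that situation, a weaker match with a complete minimal synthase and the sugar genes would be my first candidate for the whole compound. Your deletion and complementation, however, already tie the backbone to the first cluster.

I would prepare the entry as follows.

1. Give the coordinates and gene annotations, marking the boundaries as predicted unless you have tested them.
2. Attach the compound identification and the chromatograms for the parent, mutant and complemented strain.
3. Cite the genetics as the basis of the assignment, with sequence similarity as support.
4. Annotate the glycosyltransferase and rhamnose genes wherever they occur. Rhamnose supply genes often lie outside the cluster they serve.
5. Describe the cluster as required for production. Claiming sufficiency would take expression in another host.

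Predictions from gene content have had uneven success across labs, so check each functional claim against your own data and mark untested ones as putative. You need no further work on the second cluster to submit.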